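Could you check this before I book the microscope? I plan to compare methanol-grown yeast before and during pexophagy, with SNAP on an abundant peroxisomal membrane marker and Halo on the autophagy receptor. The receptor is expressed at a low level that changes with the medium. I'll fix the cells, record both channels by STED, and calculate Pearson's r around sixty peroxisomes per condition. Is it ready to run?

Most people would worry about organelles moving between exposures, but fixation takes care of that. My concern is that your conditions differ in a second quantity that feeds the score. Whichever group has more of such a quantity can seem richer in the property being tested. In brain imaging, smoothing that respects anatomical boundaries can win an accuracy comparison simply because it averages less, and anatomy gets the credit.

Your second quantity is receptor abundance. Tags label only some molecules, and STED collects few photons per spot, so a scarce receptor probably yields a profile dominated by chance detection. That pulls r towards zero, most strongly in the dimmer condition, and you could report a change in amount as a change in position.

I would therefore revise the plan. STED can show roughly where a scarce protein lies while giving a profile too sparse to correlate. Move Halo, which labels more densely than SNAP, to the membrane marker, and image it by STED with silicon rhodamine. Fuse the receptor to GFP and record it confocally first. Check registration, trace each contour in the STED channel, and report r alongside receptor intensity. This choice rests on signal quality, with the bias itself unmeasured, so pilot it in your lowest-expressing condition.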